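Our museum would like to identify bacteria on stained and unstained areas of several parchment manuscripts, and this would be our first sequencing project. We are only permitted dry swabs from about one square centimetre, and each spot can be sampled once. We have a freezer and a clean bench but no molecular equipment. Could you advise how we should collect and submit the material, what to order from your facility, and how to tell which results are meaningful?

I'd start with a pilot on expendable parchment, because your swabs may hold too little DNA to distinguish from background contamination. Request low-biomass DNA extraction, bacterial 16S qPCR and 16S V4 amplicon sequencing at about 20,000 to 50,000 reads per sample. Add fungal ITS sequencing if mould is plausible. You need no molecular equipment.

If the pilot works, proceed as follows:

- Use one lot of DNA-free flocked swabs, approved by your conservator. Wear a mask and change gloves between spots.
- Roll each swab for about 30 seconds with consistent pressure. Pair each stain with an unstained spot on the same page, ideally three or more pairs per manuscript, and photograph the locations.
- Include two air-exposed swabs per session and several unopened ones.
- Freeze swabs dry in individual labelled tubes at minus 20 °C or colder, and ship on dry ice.
- Ask for extraction blanks (one split into five PCRs), a diluted mock community, pairs processed together and leftover DNA retained.

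Rare reagent contaminants enter reactions by chance, so absence from blanks doesn't make an organism real. If one contaminant dominates all five blank PCRs, use it as a rough yardstick within each swab: keep organisms above it, omit those below about a fifth of it, and call the rest likely only if absent from all blanks. Otherwise, request replicate PCRs and keep what repeats.

Trust organisms that also come from swabs with qPCR signal clearly above the blanks, are scarce in controls and recur across stains more than in their paired spots. Expect genus-level names. Skin bacteria may reflect handling, while salt-tolerant microbes are associated with purple parchment stains. DNA alone cannot show that anything is alive or caused the damage.

If the pilot matches the blanks, leave the manuscripts unsampled and ask whether eraser crumbs would be permitted.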